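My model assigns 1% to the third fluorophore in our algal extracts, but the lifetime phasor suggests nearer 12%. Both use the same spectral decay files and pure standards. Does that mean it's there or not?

It may be there, but neither number establishes it yet. In algal extracts, scatter, chlorophyll breakdown products or quenching can pull a phasor towards a third standard. Equally, a model built on summed standards can lose a real component by reading small spectral mismatches as composition.

First check that both report the same quantity. Phasors give photon fractions, so a bright fluorophore could be 1% by concentration and 12% of the light. Then fit the full spectral decays with and without it and compare residuals, though mismatch can fool this fit too.

The best test is spiking the extract with standard worth 5, 10 and 20% of the signal. A model that misses the spikes is suppressing it. If spectra are similar but lifetimes distinct, try retraining with dim channels dropped and each channel's decay scaled to its peak, after summing standards, so lifetimes drive the estimate. Then recheck the spikes. If both methods recover them yet still disagree, suspect background in the phasor. HPLC against your standard will settle whether it's present.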